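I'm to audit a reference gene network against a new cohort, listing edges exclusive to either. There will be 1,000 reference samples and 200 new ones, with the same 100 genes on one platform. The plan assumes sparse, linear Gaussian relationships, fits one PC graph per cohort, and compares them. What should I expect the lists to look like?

Each list treats a failure to detect as an absence, although the two searches differ in sensitivity. Whichever side has more data will pick up faint relationships that the other misses, even if the underlying systems are identical.

I therefore expect a swollen reference-only list, padded with weak shared edges that I might wrongly declare irreproducible. Cutting the reference to 200 would shrink the padding, but in such networks it usually sacrifices too many real differences to be worthwhile.

I'll replace the single graphs with edge frequencies, resampling differently for each list. For reference-only edges, I'll bootstrap both cohorts at full size and rank by reference minus new, knowing that some padding will remain. For edges exclusive to the new cohort, I'll take its bootstrap frequency and subtract the frequency across 200-sample reference draws made without replacement. That leaves the new cohort's power intact and should tie or improve AUROC.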